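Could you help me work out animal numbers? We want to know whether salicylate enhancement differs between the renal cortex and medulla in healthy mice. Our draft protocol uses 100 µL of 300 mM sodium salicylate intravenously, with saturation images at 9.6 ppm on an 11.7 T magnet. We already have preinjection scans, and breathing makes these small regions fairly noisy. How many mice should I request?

Settle the injection first, because the required number scales roughly with variance divided by the squared effect. Injecting salicylate itself does not maximize its signal. Equimolar aspirin DL-lysine, although initially invisible at this offset, is hydrolyzed within minutes and can yield around three times as much renal enhancement, with a steeper rise.

1. Pilot both compounds at your planned concentration and volume, making the aspirin DL-lysine fresh. Confirm that mice tolerate this high dose, about 240 mg/kg of aspirin.
2. Record a B0 map, baselines and unsaturated M0 images. Saturate at 6 µT for 3 seconds, repeating every 10 seconds.
3. Alternate ±9.6 ppm for 60–70 minutes after dosing.
4. Convert the saturated signal Mz to 1 − Mz(+9.6 ppm)/M0, subtract its preinjection average, and smooth over about 20 images, or fewer if the rise distorts.
5. Take each animal's cortex-minus-medulla difference at the 30–40 minute peak, and use its variability in a paired power calculation.

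Do not simply divide your numbers by nine. The gain is thinly documented, and your regional difference may not scale with it.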